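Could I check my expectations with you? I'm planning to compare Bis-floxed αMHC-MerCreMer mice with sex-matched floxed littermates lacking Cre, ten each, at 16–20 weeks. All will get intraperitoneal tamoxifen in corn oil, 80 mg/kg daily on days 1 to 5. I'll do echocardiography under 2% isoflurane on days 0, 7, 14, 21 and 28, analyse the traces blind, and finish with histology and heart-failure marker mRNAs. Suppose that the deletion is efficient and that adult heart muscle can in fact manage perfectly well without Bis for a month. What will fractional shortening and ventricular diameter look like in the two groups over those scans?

The final measurement depends on where the tamoxifen goes and what it activates. It leaves the oil depot, becomes active metabolites and reaches the heart in both groups, so its direct effects are controlled. Only in Cre-positive myocytes, however, does it drive MerCreMer into the nucleus. There the recombinase excises Bis, but it can also damage DNA elsewhere and disturb energy metabolism and calcium handling. Five doses of 80 mg/kg are well within the range that causes transient dilated cardiomyopathy without any floxed gene. Isoflurane also depresses contraction, but modestly and in both groups.

The groups should therefore match on day 0 and then diverge, even though Bis is dispensable. Cre-negative mice should remain essentially stable. Cre-positive mice will probably show markedly reduced fractional shortening and enlarged ventricular diameters, especially in systole, on day 7, with partial recovery by day 14 and near-baseline values by days 21 to 28. Some may die or retain dysfunction, fibrosis and raised marker mRNAs, mimicking a Bis phenotype. Identically dosed MerCreMer mice without floxed Bis are needed to separate the two. A lower dose, roughly 20 mg/kg daily with deletion verified, and a month's recovery would also reduce the artefact.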